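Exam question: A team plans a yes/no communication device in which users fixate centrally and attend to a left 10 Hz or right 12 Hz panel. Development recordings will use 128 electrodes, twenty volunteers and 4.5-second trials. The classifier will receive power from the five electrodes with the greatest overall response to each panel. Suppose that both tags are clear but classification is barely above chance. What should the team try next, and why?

Model answer: The inputs are ranked by how much signal they carry, although their job is to distinguish two states. Those rankings agree when one state is an amplified copy of the other. When the states differ in spatial extent, a site with a modest signal may separate them better than the strongest one.

Here the states are attending and ignoring, and the selected electrodes will generally lie opposite each panel. Yet the attention effect can lie on the panel's own side. Broadening of the response is one untested explanation. Contralateral gain also occurs, so a displaced effect is only a suspicion for this device. If it is right, the team is discarding the informative channels and might abandon a workable design.

They should next locate the attention difference across the entire scalp. After dropping the first 0.5 seconds, they should detrend and Fourier transform the remaining four seconds, then compute evoked power and inter-trial coherence at every electrode. Each volunteer's attended-minus-unattended maps go into a cluster-based permutation test with at least 1,000 random sign flips, corrected for the several tags and measures.

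If the inputs were misplaced, the difference should appear away from the response peak. The team should then retry classification on the cluster electrodes, defining each volunteer's set from the other nineteen so that selection does not inflate accuracy.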